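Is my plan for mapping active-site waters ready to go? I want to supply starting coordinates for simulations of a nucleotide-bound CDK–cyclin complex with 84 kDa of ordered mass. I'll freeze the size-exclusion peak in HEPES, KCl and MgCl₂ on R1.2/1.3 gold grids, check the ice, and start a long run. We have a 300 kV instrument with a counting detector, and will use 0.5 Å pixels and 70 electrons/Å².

Best answer: People will ask whether your sampling is fine enough for waters, but 0.5 Å pixels put the Nyquist limit at 1 Å, well beyond what you need.

The weak point is going straight from an ice check to a measurement that needs detail along all three axes. Molecules in a freezing film don't necessarily stay randomly oriented. One side can dominate, probably because it has an affinity for the air–water interface, and the map then loses resolution along the common viewing direction.

For CDK–cyclin complexes this small, the effect can be extreme, and size exclusion gives no warning. Water peaks would stretch or merge with nearby atoms. Your simulations could start with waters missing or misplaced, even if the overall resolution figure looked respectable. Don't count on tilting later, because a single view at 30° reaches only half of Fourier space.

Add an orientation test to your first freezing session. Dilute to 0.4 mg/mL, add nucleotide on ice, and give one aliquot 200 µM of the 21-residue, lysine-rich peptide resembling the cyclin B1 amino terminus. This can open the way to about 2.3 Å, though support comes from one laboratory and similar peptides are untested. Freeze an aliquot without it too. Run at least 500 movies through live 3D refinement, compare angular and directional-resolution plots, and start the long run only on a grid with well-spread views and unstreaked density.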